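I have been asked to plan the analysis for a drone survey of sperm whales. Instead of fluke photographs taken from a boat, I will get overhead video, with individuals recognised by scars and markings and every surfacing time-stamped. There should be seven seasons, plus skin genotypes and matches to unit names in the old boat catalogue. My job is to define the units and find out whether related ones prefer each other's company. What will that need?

A record of two whales meeting says nothing about how often they are apart. The customary rule, identification within two hours in at least two years, uses only meetings and never drops a link. It is known to conceal merger and subdivision in one Eastern Caribbean population. A drone changes none of that arithmetic, so I should check here too.

I'll use the rule for a draft list and keep the boat catalogue's names alongside it.

Next I'll examine each unit in each well-covered season, since divisions can weaken. For every pair I need the half-weight index, 2x/(a+b), with x the days they share a surface cluster and a and b the days each is identified. I'll split the network by eigenvector modularity, read values above about 0.3 as suggesting subdivision, and distrust assignments whose absolute eigenvector values are under 0.1.

I mustn't let a chance split confirm itself, so the subsets I test will come from the old names or another season. Year by year, leaving out mother–calf pairs, I'll compare how often pairs turn up on the same day across subsets and within them. A much lower rate across them is a gap. It won't tell me whether the whales parted or the drone covered only part of a scattered unit. Thin seasons get "cohesion unknown".

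With no gap, the draft unit stays. If two old units steadily become near-constant companions, I'll retain both names and date the merger. If the gap lingers or wavers, I'll start with one unit and labelled subsets.

Is this sure to work? No. The steps are workable, but screening every unit isn't proven to give a better list, and no cutoff between those patterns is established. I can see how much my choices matter by testing kinship pooled and split, so I'll do both. And since one related, merging pair can carry most of a weak trend, I'll rerun the between-unit test without any such pair.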